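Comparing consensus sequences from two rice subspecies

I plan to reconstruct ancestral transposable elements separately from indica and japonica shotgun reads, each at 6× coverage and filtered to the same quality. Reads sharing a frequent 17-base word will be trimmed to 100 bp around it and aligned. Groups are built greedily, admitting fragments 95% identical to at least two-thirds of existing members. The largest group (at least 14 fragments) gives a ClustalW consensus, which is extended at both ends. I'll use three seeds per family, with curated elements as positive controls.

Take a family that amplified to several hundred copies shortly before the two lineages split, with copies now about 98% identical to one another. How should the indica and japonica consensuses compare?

The obvious expectation is that the two consensuses will be almost identical. Both subspecies inherited copies from the same burst, and 98% pairwise identity puts each copy roughly 1% from the ancestor. Those mutations mostly fall at different positions in different copies, so a majority vote removes them, along with random sequencing errors.

The two-thirds admission rule could undo this if it split the family into arbitrary subsets, with a different subset winning in each subspecies. That would require many pairwise comparisons to lie near the 95% cutoff. Here, two 100 bp fragments differ at about two positions, and five differences are allowed. On a rough Poisson estimate, 98% of pairs pass, or about 90% if sequencing errors add another mismatch per pair. A typical fragment therefore matches far more than two-thirds of the group, and requiring one-half or three-quarters would admit nearly the same set. Depth is also ample: several hundred copies at 6× coverage supply on the order of a thousand fragments or more per seed, against a minimum of 14. Gaining or losing a few marginal fragments will not shift the majority base.

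The expectation holds. The indica and japonica consensuses should be roughly 99.5–100% identical over their shared length, closer to each other than individual copies are. They may differ slightly in their endpoints or at sites where two variants were about equally common, but both should recover essentially the same ancestral element.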